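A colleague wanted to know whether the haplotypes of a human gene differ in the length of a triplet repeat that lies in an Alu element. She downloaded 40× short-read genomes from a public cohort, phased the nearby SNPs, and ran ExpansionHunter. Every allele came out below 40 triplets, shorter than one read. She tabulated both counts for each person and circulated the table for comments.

Counts like these are inferred from reads that start at random positions, and only those crossing the entire repeat and both flanks measure it directly. Each allele gets roughly (C/2) × (R − L − 2F)/R such reads, for depth C, read length R, repeat length L including adjacent homopolymers, and required flank F. With 150-base reads and 10-base flanks, a 115-base tract gets about two, before losses from Alu mapping. Calls can therefore disagree with long-read amplicons in most carriers of longer normal alleles.

Her phasing is worth keeping, but the lengths are approximate. She should order DNA for everyone in the comparison, amplify from unique flanks by long-range PCR, and record gel sizes. She should then sequence each purified product to a few thousand nanopore reads, using one basecalling model, and run TRGT with constant boundaries. Calls that conflict with the gel or haplotype need their reads inspected. Because basecalling can shift counts at any depth, she should check a subset by capillary sizing before describing the table as exact.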